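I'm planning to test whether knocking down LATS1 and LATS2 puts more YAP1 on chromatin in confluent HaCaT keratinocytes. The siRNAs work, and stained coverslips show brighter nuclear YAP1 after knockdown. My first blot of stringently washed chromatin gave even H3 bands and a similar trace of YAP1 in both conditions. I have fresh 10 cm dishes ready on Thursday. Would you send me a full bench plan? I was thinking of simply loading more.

Loading more cannot recover protein lost during washing. Ordinary fractionation, verified by staining, is fine for localization, but stringent washes can remove YAP1 while leaving H3. The essential change is to crosslink before lysis with DSP, a cleavable reagent that enters intact cells.

Use these amounts per dish, and withhold reductants until step 6.

1. Rinse off the medium, whose amines consume DSP. Add 6 mL PBS with 1 mM DSP, freshly diluted from DMSO, for 30 minutes at room temperature.
2. Add 180 µL of 1 M Tris pH 8.0, wait 15 minutes, and rinse three times with PBS.
3. Lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus protease inhibitors and RNase.
4. Centrifuge at 15,000 × g for 10 minutes at 4°C.
5. Give the pellet five 400 µL PBS rinses, because residual guanidine precipitates SDS. Resuspend in PBS and collect at 10,000 × g for 2 minutes.
6. Sonicate briefly in LDS sample buffer with DTT, then heat for 10 minutes at 70°C.

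Insoluble protein is not necessarily on chromatin. For stronger evidence, briefly sonicate a step 5 pellet in 100 µL guanidine-free lysis buffer. Digest with micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C, choosing the dose by DNA release on a gel. Spin at 20,000 × g for 30 minutes, then reduce and blot both fractions. Expect about half the YAP1 to be released. Histones stay pelleted, so load equal cell equivalents and check H3 in the matching pellets.

Support for this method is mostly qualitative, and losses differ between labs for unknown reasons. Process dishes without DSP alongside, confirm that actin is depleted, and see whether the knockdown trend follows your coverslips.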